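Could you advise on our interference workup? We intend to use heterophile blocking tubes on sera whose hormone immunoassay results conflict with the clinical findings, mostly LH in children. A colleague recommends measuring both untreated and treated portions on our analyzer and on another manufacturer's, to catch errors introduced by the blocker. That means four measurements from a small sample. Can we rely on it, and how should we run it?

The usual approach is to block, rerun on the same analyzer and believe the new value, but the blocker can itself create a false result. With Scantibodies tubes and DxI 800 LH, around a quarter of sera from children with suspect readings at least double, and a few rise tenfold to fortyfold. On one analyzer, that can pass for a correction.

Your colleague's scheme is a practical way to reveal these rises, since the same treated sera scarcely change on the Cobas e601. Other assay and blocker pairings could have troubles of their own, so it cannot guarantee every number.

1. Choose a second platform of different design and establish its ordinary offset from yours. That offset alone is not interference.

2. Split each serum, treat one portion for an hour, and measure both portions on both platforms.

3. Judge each patient separately. An overall test can find no significant difference while individual results disagree enormously.

4. Reject any blocked value that has risen well above the second platform's readings. This is the step that matters most. A high value that falls into agreement suggests the blocker worked, but an already high value can also climb further.

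5. If untreated results remain discordant, ask the manufacturer to investigate, including with blockers for alkaline phosphatase interference if that is your label.

6. Check your own assay with 12 to 15 low-concentration leftovers, including clinically unsuspicious ones. Measure each after an hour in a blocking tube and an hour in a plain tube. A single control can easily miss the effect. If any repeatably doubles only with blocker, stop regarding blocked values as corrected and use the second platform.

Adopt the four measurements, and even after a clean tube check, hold every result that rises until the other platform confirms it.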